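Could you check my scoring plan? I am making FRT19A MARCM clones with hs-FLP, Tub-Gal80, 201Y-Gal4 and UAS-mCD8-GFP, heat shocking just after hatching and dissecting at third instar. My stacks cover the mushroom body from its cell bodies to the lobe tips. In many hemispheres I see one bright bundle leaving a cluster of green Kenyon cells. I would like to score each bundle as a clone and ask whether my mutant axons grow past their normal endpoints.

Trace each bundle from its labeled cell bodies to its tips, and score it as clonal, just as you propose.

A lone green bundle needs different handling in larval eye-brain preparations made with GMR-Gal4. There, Bolwig's nerve, the larval optic nerve, is expected to express GFP despite Tub-Gal80. It runs through the optic stalk even without clones and must be excluded. You are using 201Y-Gal4 to follow axons from Kenyon cells, and that nerve does not enter the mushroom body, so you have nothing to exclude on its account.

Proceed with the usual analysis. Counterstain for Fasciclin II to outline the lobes, and code the files so that you score blind. Follow each clone down the peduncle, then record whether its dorsal and medial branches stop short, end normally or extend beyond the lobe tips. Keep neuroblast clones separate from one- and two-cell clones, since larger clones offer more chances to find a stray axon. Finally, compare the fraction showing overgrowth with that in wild-type FRT19A clones induced at the same age.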